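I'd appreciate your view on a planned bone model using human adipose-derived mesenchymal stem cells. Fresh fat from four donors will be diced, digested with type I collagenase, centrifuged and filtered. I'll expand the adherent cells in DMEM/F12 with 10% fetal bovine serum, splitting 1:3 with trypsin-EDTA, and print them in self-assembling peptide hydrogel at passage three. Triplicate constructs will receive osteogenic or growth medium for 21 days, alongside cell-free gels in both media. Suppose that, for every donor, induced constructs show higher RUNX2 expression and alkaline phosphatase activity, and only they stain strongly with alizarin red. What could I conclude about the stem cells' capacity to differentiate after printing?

My first thought is about what actually gets printed. Collagenase releases endothelial and blood-lineage cells along with stromal cells, so could the culture be too mixed to interpret? Most blood cells don't adhere and leave with medium changes, macrophages barely expand, and endothelial cells compete poorly in DMEM/F12 with serum and no endothelial supplements. By passage three, I'd expect stromal cells to dominate. The leftovers would have to be both abundant and osteogenic to explain this result in all four donors, and neither is likely.

Next I wonder whether the alizarin red could mislead. It binds calcium regardless of how it was deposited, and a peptide gel might retain dye or nucleate mineral in phosphate-rich medium. But that would also stain the cell-free gels in osteogenic medium. Dying cells can seed mineral too, which those blanks wouldn't reveal, but passive deposition wouldn't explain the accompanying rise in RUNX2 and alkaline phosphatase. With transcription, enzyme activity and mineral all agreeing, differentiation is much the likeliest explanation. The growth-medium constructs also show that printing and the gel alone don't produce comparable mineralisation.

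I would conclude that passage-three adipose-derived cells from all four donors retain the capacity for osteogenic differentiation after printing, and mineralise this hydrogel within 21 days when induced. That supports using them in your bone model. The claim covers the osteogenic lineage in vitro, and you would only need a matched, unprinted gel if you also wanted to say that printing leaves the strength of that response unchanged.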